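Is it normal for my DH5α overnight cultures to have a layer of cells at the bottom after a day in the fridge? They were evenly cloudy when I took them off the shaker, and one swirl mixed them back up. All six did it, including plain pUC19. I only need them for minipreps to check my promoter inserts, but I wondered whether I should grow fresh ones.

Yes, that's completely normal, and you don't need fresh cultures. E. coli cells are denser than the medium, so they gradually sink once the shaking stops. Yours grew evenly, resuspended with one swirl and behaved just like the pUC19 control, so nothing suggests a problem with your inserts. A day in the fridge is fine for minipreps, and the DNA should be good for both digests and sequencing.

When you prep them:

- Swirl each culture thoroughly before taking your usual 1.5 to 5 mL, so you don't leave most of the cells behind.
- Pellet for two to three minutes at about 8,000 × g and drain off all the medium.
- Resuspend completely before adding lysis buffer, because lumps lyse poorly and reduce the yield.
- Keep about 0.5 mL of each culture in the fridge, so you can start a fresh overnight from the correct clones for glycerol stocks.

If you can't get to them within another day or so, spin them down and freeze the drained pellets at −20°C, where they will keep for months.

If your promoters are only a couple of hundred base pairs long, the released fragments can be faint on a gel. Digest 0.5 to 1 µg and run it on 2% agarose beside pUC19 cut the same way, then sequence the positives.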